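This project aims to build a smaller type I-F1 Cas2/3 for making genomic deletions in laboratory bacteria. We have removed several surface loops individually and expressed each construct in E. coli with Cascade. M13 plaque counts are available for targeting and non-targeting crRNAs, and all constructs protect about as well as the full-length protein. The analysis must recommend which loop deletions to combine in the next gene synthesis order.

**Basis for selection.** Plaque counts will not determine the order. Cascade can suppress M13 with no Cas2/3 present, so selecting on protection could lead us to combine deletions that each destroy the enzyme.

**Primary measurement.** Each construct, the full-length control and a Cascade-only strain will receive a multicopy plasmid with a PAM and fully matched protospacer. Parallel transformations will use a non-target plasmid. We will plate dilutions with inducer and selection for every plasmid, in at least three independent experiments. Interference is the non-target yield divided by the target yield, both in colonies per microgram.

**Baseline.** Cascade also hinders plasmid transformation appreciably, so only interference above the Cascade-only value will count towards a construct's activity. Ranking will proceed only if the full-length control clears that value by well over the replicate variation.

**Decision.** Deletions performing near full length will be shortlisted, and those indistinguishable from baseline will be dropped. Because colonies are an indirect measure, shortlisted proteins must also show ATP-dependent target degradation after purification. The combined construct will undergo the same tests.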